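An anatomist would naturally assume that a stained retina showing few cells has few cells. In fish, though, remnants of the eye's jelly can cover the most densely populated strip and weaken its staining. The overlooked cells probably lead to underestimates of how sharply the animal sees.

A clinical microbiologist might similarly trust a blank culture from a hand-ground kidney stone. Yet beating the stone to a slurry can yield growth, probably by freeing organisms held in coarse pieces. Whether a stain must get in or a microbe must get out, intervening material can lower the count.

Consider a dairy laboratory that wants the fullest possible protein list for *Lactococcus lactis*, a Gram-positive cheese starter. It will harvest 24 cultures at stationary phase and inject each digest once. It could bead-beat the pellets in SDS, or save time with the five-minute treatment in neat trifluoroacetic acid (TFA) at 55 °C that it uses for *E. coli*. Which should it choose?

The quicker route relies on a reagent getting through a casing on which it has not been tried. If it does so poorly, the contents will seem scarcer than they are. The thick wall corresponds to the jelly or the stone, and the proteins to the uncounted cells, so enzymes important to ripening might be reported as absent. This is only a possibility, since TFA works well on thick-walled *Bacillus*.

Bead-beating is the better starting choice. In *Staphylococcus aureus*, TFA can kill every cell and return a normal amount of protein, yet give roughly a third as many peptides, perhaps through incomplete wall disruption. Only identifications from *Lactococcus* itself can show which way it behaves. The laboratory should divide one culture into six portions, treat three with TFA, and beat three in 2% SDS after heating, using 0.1 mm silica beads for three 45-second cycles. After cleanup and digestion, it should run equal peptide loads identically, without match-between-runs, and switch to TFA only if depth is comparable.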